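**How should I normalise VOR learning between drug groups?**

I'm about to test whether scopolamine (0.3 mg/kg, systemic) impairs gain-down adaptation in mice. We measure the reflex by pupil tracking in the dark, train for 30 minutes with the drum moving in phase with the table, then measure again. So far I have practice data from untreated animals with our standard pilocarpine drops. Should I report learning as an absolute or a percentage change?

Report both, with the percentage as 100 × (after − before)/before. Scopolamine can roughly halve starting gain, so the two may disagree. Retesting alone can lower gain slightly, so match your time points.

First, though, change your drops, because either measure needs a trackable pupil. Scopolamine blocks the sphincter receptors through which pilocarpine works, a problem your untreated animals could never reveal. Extra pilocarpine just competes at that block. Add brimonidine 0.2%/timolol 0.5% to cut the adrenergic drive to the dilator, and use both preparations in every session, including saline controls and baselines.

Try 1–2 μL at injection, followed after five minutes by the same volume of 1–2% pilocarpine, wicking off any surplus. Record about 15 minutes later, and fit the final test within 90 minutes of injection. This schedule is unvalidated and the benefit anecdotal, so find the minimum that works in scopolamine-treated mice in darkness.

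Also correct calibration for pupil diameter, and watch temperature and alertness. Brimonidine sedation could resemble gain-down learning, so check saline mice with and without the added drop.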